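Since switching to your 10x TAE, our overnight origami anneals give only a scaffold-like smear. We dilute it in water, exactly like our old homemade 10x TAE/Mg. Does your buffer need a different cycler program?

No, keep your cycler program. The likely problem is missing magnesium. Standard 10x TAE contains only Tris, acetate and EDTA, whereas your homemade TAE/Mg also supplied the magnesium that lets the helices pack together. Without it, origami fails to fold and gives the kind of smear you describe.

Check that the label lists no magnesium, then add it back to match your old recipe. For most flat origami, that means 12.5 mM final, while multilayer designs often need 16 to 20 mM. Either of these gives 12.5 mM:

- For a 100 µL fold, use 10 µL of 10x TAE and 12.5 µL of 100 mM magnesium acetate, with scaffold, staples and water making up the rest.
- For 10 mL of 1x working buffer, mix 1 mL of 10x TAE, 125 µL of 1 M magnesium acetate and water to volume.

Magnesium chloride normally works just as well. If you also switched your gel and running buffer, those need magnesium too, at about 11 to 12.5 mM, because a well-folded sample can come apart during the run. Keep the tank cool, since the extra salt produces more heat.

To confirm, fold one tube with the new TAE alone, one with added magnesium and, if any remains, one with your old buffer. Run them beside bare scaffold on a magnesium gel. The supplemented sample should give your usual tight band.

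If it still smears while the old buffer works, compare the EDTA and pH of the two recipes. EDTA binds magnesium roughly one to one, so the usual 1 mM at 1x matters little, but more would need compensating. A screen from 10 to 20 mM magnesium in 2 mM steps should find the right level. If both buffers fail, check the scaffold and staple stocks.

Your failed reactions are probably recoverable, too. Provided they haven't been purified, add magnesium to the right concentration and rerun the full anneal, including the initial heating step.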